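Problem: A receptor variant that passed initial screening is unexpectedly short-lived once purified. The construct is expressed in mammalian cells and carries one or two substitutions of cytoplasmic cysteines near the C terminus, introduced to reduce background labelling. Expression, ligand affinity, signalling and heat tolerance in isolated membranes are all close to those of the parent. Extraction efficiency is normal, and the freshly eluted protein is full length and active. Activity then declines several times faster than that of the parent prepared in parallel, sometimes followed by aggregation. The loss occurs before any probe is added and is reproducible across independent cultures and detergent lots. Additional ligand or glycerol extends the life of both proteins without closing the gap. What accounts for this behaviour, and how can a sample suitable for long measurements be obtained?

The likeliest explanation is that the substitutions removed a palmitoylation site. In many GPCRs, cysteines just after helix 8 carry palmitate, which anchors that helix and can contribute to cholesterol contacts. A bilayer can mask its loss, so the variant looks normal in membranes and shows its weakness only in detergent. Ligand and glycerol stabilize both proteins without replacing the anchor, which would explain why the gap persists, though that mechanism is unproven.

The main alternative is that the replacement side chain packs poorly or weakens helix 8, again tolerated only in a bilayer. To distinguish them, compare parent and variant by acyl-biotin exchange, with a control lacking hydroxylamine, or by intact mass. Less acylation in the variant supports the first explanation, while rescue by a different residue supports the second. Locate the site by tandem MS, looking for an added 238.23 Da on cysteine. Omit reduction and alkylation, since palmitate is easily lost, and treat a negative result as inconclusive.

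I would proceed in this order:

- Restore the cysteines, individually if two were changed, aiming to keep the acylated one and remove only free ones. A palmitoylated cysteine cannot react with maleimide, so it may contribute little background. Avoid DTT, high pH and long warm incubations, which promote thioester loss.
- Purify every functional candidate at small scale and rank by activity retained after heating in the final detergent, with matched ligand and CHS. Include any that melted low in membranes, because the ranking can reverse.
- If incomplete acylation leaves background, shorten the labelling and use a small dye excess on ice. Measure what remains on a control lacking the intended labelling site.
- If the cysteines must go, compare alanine with a hydrophobic replacement such as leucine, again in the final detergent.
- To keep the present variant, purify quickly and cold in LMNG with CHS at about 10:1, with ligand throughout, and reconstitute into nanodiscs immediately after elution. If too much activity is lost before that, try direct extraction with SMA or DIBMA.

For long measurements, my first choice is the restored construct in nanodiscs. Remove aggregates by SEC, then follow binding activity alongside the parent at the measurement temperature for the full length of the experiment, because activity can disappear well before aggregation shows.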